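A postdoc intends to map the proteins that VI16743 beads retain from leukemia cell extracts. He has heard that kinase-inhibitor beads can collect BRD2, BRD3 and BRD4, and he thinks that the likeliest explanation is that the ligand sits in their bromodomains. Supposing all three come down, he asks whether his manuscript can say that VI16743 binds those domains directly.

He cannot state that yet. Chemically varied kinase ligands bring down these three proteins together, and LY294002 does bind BRD4's first bromodomain. For VI16743, enrichment is less certain and bromodomain binding is unproven, since other complexes or chromatin could deliver the trio. He should compete separately with saturating JQ1 and MgATP, using ligand-free beads as background. Direct binding gains support if JQ1 removes the BET proteins but leaves CDK9, while MgATP does the reverse. For now, he should write "putative direct binders, with indirect capture not excluded."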